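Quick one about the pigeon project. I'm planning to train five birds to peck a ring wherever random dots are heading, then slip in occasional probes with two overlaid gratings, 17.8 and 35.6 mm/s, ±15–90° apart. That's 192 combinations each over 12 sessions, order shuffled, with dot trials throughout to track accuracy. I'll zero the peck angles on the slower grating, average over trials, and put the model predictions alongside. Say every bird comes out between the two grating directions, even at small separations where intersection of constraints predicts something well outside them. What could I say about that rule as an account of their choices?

I'll start with how far apart the predictions are. With the slower grating at zero and the other twice as fast, intersection of constraints gives about 76° for a 15° separation, 66° for 30°, and 60° for 45° or 60°, where it is roughly flat. At the smallest separation, then, it lies about 60° beyond the faster grating. From 60° upwards it falls on or between the components, so the small separations carry the test.

My first worry is that a bird could follow one grating on some trials and the other on the rest, giving an intermediate mean without integrating anything. That could account for the entire intermediate result, so I'd inspect the distributions at wide separations before claiming vector averaging. But it can't rescue intersection of constraints, because a bird alternating between 0° and 15° isn't choosing 76° either.

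Next, I notice that accuracy is calibrated on dots, whereas the probes are unfamiliar gratings. Could extra guessing or a favourite pecking spot drag the mean inwards? A fixed preference should largely cancel after rotation if absolute directions are balanced. Uniform guessing does shrink an arithmetic mean, but pulling 76° below 15° would take roughly 80% guesses, which would be obvious in the scatter. With a circular mean, such guesses reduce concentration without systematically shifting direction. I'd also keep positive and negative separations apart, or mirror them, since direct pooling would cancel a real deflection.

So, with pecks clustered in the region you describe, I'd say that intersection of constraints fails as an account of these birds' choices for these plaids, most decisively at 15° and 30°. The means alone wouldn't establish which rule replaces it, or whether the birds saw one coherent pattern, but the rejection doesn't depend on settling either point.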